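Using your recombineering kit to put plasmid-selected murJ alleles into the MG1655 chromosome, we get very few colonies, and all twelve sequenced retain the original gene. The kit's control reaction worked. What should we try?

My best bet is that your alleles work from a multicopy plasmid but provide too little activity in single copy. MurJ is essential, so true replacements would die, leaving only colonies that kept the original sequence.

1. Check dosage first. Repeat the exchange with and without an inducible wild-type murJ plasmid, alongside a donor carrying only a silent change. Genotype with chromosomal primers outside the homology arms. If your alleles go in only with the plasmid, and growth stops on withdrawing inducer, they need a stronger promoter or ribosome binding site.

2. If the silent change is also lost but your marker goes in, crossovers are probably occurring between the two. Move the marker closer, or recode the intervening sequence synonymously. If you are using oligos, suspect mismatch repair, which is active in MG1655, and add silent changes to give about five consecutive mismatches.

3. If every donor gives few colonies, check that the cassette spares the murJ promoter, lengthen the arms to 500 bp, and recover for three hours or more. DpnI-treat and gel-purify PCR donors to remove template plasmid.

As a fallback, integrate each allele under an inducible promoter at a neutral site, then delete native murJ with inducer present. Keep small, late colonies, as they may be the ones you want.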